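A colourless dimer is easily mistaken for the empty form of a protein that holds an iron–sulfur cluster between two subunits. Yet stripping metals can split it into monomers, probably because a stray metal was filling the site.

Likewise, a nitric oxide donor can barely affect a snail neuron in its ganglion, where the tissue already makes the messenger. Blocking production restores the response. In both cases, the untreated sample has a head start.

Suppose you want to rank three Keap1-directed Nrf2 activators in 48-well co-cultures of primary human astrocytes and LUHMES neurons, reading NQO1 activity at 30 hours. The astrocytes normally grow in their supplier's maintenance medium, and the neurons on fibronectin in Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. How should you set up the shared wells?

Sharing a well changes one partner's surroundings, and surroundings that do a treatment's job leave it little to add.

| Case | Addition | Already acting |
|---|---|---|
| Protein | Cluster | Probably a stray metal |
| Ganglion | Donor | Native nitric oxide |
| Co-culture | Activator | Neuronal medium |

In the neurons' medium, all three compounds could be dismissed as inactive. It can raise astrocytic Nrf2 activity even without neurons, cAMP or GDNF, so expect roughly no induction over vehicle.

The ingredient responsible is unknown, so you cannot strip or block it as in the other cases. Test another base before dropping supplements or adding replicates. Plate astrocytes alone in maintenance medium, neuronal medium and Neurobasal/B-27, giving each vehicle or 40 µM dimethyl fumarate for 30 hours. Choose a medium that keeps vehicle readings near the maintenance level and preserves induction, then confirm induction and neuronal differentiation in co-culture.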